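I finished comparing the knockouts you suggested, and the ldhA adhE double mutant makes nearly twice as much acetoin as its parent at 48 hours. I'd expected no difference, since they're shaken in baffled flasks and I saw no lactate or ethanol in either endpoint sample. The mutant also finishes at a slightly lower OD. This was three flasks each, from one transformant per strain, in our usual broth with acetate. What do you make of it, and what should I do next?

The difference could well be real, since deleting ldhA and adhE can raise acetoin production even in aerobic culture. The reason is unclear, but baffled flasks can still become oxygen limited, and lactate can be reconsumed or ethanol lost before 48 hours.

You still need to rule out variation between transformants. Three flasks from one colony only show that the colony behaves consistently, and higher pathway expression could explain both the extra acetoin and the lower OD. The strains might also differ in timing, or in how much acetoin they reduce to 2,3-butanediol.

One experiment should separate these:

1. Retransform both hosts with the same plasmid prep and grow four independent colonies of each from matched starting ODs. Include the two original clones. Run each with and without acetate, since rich broth can supply nearly all the acetoin.
2. Sample at about 4, 8, 12, 24 and 48 hours for OD, pH, acetoin and acetate, and freeze spare supernatant.
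3. If the gap persists, assay those samples for lactate, ethanol and butanediol. Early lactate or ethanol in the parent supports competition for carbon, whereas equal totals of acetoin plus butanediol point to reduction.

If fresh clones perform alike, sequence the plasmids from the originals. If the mutant still wins, adopt it and test the single knockouts to see which matters. If acetate adds little product, switch to buffered mineral medium with 5 g/L acetate, vitamins including thiamine and nicotinic acid, and a single 0.9 g/L dose of aspartate to get growth started. Keep the acetate-free control, as aspartate gives some product too.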